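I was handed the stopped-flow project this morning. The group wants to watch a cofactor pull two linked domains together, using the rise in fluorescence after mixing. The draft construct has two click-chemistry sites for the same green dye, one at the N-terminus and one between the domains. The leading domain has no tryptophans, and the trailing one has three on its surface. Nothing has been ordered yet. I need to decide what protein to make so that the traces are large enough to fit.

I will put the three-tryptophan domain first, directly after a single N-terminal dye. My signal is the quenching that binding relieves, and tryptophans have to touch the dye to quench it. The draft leaves them far along the chain. I will drop the middle site too. Double labelling helps some antibody sensors, but these dyes could stay mutually quenched after binding, shrinking my amplitude. Nothing suggests that the cofactor separates them. Since this guidance comes from just one domain pair, I will compare bound-to-free brightness for both orders before booking the instrument.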